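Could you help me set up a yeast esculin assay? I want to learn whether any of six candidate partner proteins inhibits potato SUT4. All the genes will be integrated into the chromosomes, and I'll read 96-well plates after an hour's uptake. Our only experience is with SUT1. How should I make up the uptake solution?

Most people would worry about losing a plasmid, but your genes are integrated. Think instead about carrying a dose over from a more sensitive target. Responders have different thresholds, and one tested below its own looks inert. Stripes of a guidance protein, for example, can repel one kind of embryonic neuron while another ignores them until given about five times more.

SUT4 has lower affinity than SUT1, so your old recipe would probably leave it largely idle. With no signal to reduce, you would miss every inhibitor.

The usual 1 mM esculin can leave functional SUT4 at empty-vector background, so start with 8 mM in 25 mM phosphate at pH 5. Experience varies between labs, so first compare 1, 2, 4 and 8 mM against matched empty-vector cells. Bring in the partners once SUT4 alone is clearly positive and 20 mM sucrose lowers its signal more than glucose or sorbitol does.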